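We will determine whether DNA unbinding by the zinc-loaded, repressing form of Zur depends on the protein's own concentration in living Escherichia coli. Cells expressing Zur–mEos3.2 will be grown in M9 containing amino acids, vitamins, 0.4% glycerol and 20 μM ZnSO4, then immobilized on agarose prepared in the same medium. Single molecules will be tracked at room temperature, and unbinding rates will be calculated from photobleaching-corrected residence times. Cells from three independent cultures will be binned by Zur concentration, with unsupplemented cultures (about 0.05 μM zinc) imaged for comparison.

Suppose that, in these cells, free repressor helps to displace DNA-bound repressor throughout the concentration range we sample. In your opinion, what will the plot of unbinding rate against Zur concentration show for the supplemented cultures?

A DNA-bound Zur molecule appears nearly stationary until it dissociates or its fluorophore goes dark. Subtracting the photobleaching rate from the rate at which these stationary episodes end gives the unbinding rate constant. Spontaneous dissociation contributes a term independent of concentration. Assisted displacement adds a term proportional to free repressor, because an incoming molecule must encounter the bound complex.

The main requirement is that Zur remains zinc-loaded across the concentration bins. If cells with more Zur ran short of zinc, the horizontal axis would no longer track the repressing form. That is unlikely here. Even micromolar Zur needs only a small share of the cell's total zinc, which is roughly a few hundred micromolar, and both the growth medium and the pad supply 20 μM zinc from a vastly larger volume. Tight sites are also few, so free repressor should rise along with total Zur.

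Under the stated supposition, the plot for the supplemented cultures will rise with Zur concentration, approximately as a straight line described by k = k₀ + k₁[free Zur]. The intercept estimates spontaneous unbinding, and the slope gives the second-order rate constant for assisted displacement when plotted against free protein. Residence times will correspondingly be shortest in the cells with the most Zur. The rise could become shallower at the top of the range if displacement begins to saturate, but the trend should be upward throughout, and the proposed design is suitable for detecting it.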